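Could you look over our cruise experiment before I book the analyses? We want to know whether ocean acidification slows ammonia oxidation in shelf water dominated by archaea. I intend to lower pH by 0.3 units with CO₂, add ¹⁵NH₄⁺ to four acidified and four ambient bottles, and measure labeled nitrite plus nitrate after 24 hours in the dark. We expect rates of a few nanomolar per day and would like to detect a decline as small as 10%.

Book measurements of ammonium concentration and ¹⁵N fraction at both the start and the end, in the tracer bottles of both treatments.

The standard calculation holds that fraction at its starting value. Any unlabeled ammonium released during the day lowers it, and if this happens more at one pH, that treatment looks slower. All four replicates would share the error, however well they agreed.

Your target is also an awkward size. In one lake at least, where bacterial oxidizers predominate, a similar pH drop lowers conventionally calculated rates by 10–15% while ¹⁵NO₂⁻ isotope dilution registers no decline. The cause has not been established, and archaeal seawater may behave differently, but it is good reason to check yours.

1. Ask the isotope laboratory how much water it needs at your ammonium concentration, and size the bottles accordingly.
2. Filter and freeze samples just after mixing in the tracer and again at 24 hours. Analyze ammonium and nitrite plus nitrate for concentration and ¹⁵N.
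3. Calculate the usual rate, R = P/(f₀ × t). Here P is the gain in excess ¹⁵N concentration in nitrite plus nitrate, f₀ is ammonium's initial excess ¹⁵N fraction, and t is time.
4. As a first attempt at correction, replace f₀ with each treatment's estimated mean fraction. For a modest decline, average the initial and final values.
5. Compare treatments again. If the gap disappears, report the corrected rates and make no claim of inhibition. If it remains, dilution does not account for it, and you should confirm it with water from a fresh cast.

In faster water, parallel ¹⁵NO₂⁻ bottles would be a fallback. At a few nanomolar per day, new nitrite would hardly dilute that label. Leave those bottles off the cruise and spend the money on ammonium isotopes.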